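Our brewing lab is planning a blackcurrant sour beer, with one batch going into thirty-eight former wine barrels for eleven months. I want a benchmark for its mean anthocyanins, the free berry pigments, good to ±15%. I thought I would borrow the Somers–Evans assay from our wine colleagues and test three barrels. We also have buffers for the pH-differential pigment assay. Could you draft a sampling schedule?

Let a small trial run in month ten set the barrel count. In year-old, low-anthocyanin Touriga Franca wine from new French oak, Somers–Evans anthocyanins vary about ten times more among barrels than color intensity, with a CV (relative standard deviation) of 30–50%. Your beer could behave quite differently, but that much spread would make a three-barrel benchmark nearly useless.

Choose six matched barrels and take two independent samples from each. Assay one set in triplicate on one day and the second set on another. Put all twelve through the pH-differential assay as well, since it can achieve 3–10% in other aged red wines.

A Somers–Evans CV around 10% or below lets you keep it with five barrels. Above that, look at the pairs. If they differ as much as the barrels, standardize handling and daily technique and rerun. If they match, try pH-differential first where it is tight, or add barrels where both assays scatter.

In month eleven, solve n = (t × CV/15)², using percent CV and Student's 95% t for n − 1 degrees of freedom, and sample that many barrels at random.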